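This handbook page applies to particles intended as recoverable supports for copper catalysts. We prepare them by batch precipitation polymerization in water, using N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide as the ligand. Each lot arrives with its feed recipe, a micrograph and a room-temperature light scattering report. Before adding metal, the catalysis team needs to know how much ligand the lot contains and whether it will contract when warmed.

1. Assay every lot, however uniform it looks. This ligand can exclude VCL, so its content may be roughly double the feed, or nearly 100% at a 15 mol% feed.
2. Dialyze, dry and weigh a sample, because leftover monomer and water distort the mass balance.
3. Run proton NMR in deuterated chloroform with a known quantity of benzyl benzoate. Use an isolated pyrazole signal above 6 ppm, where poly(VCL) does not interfere.
4. Divide each integral by its proton count. Multiply the pyrazole-to-standard ratio by the standard's moles to obtain ligand moles, n, which set the copper dose.
5. Estimate VCL moles as v = (m − nM)/139.2, using sample grams m and ligand molar mass M and omitting crosslinker. Record n/(n + v) for comparison with the feed.
6. Size the lot at 20 and 50 °C, since supports lacking VCL will not contract.
7. Replace failed lots using a long-spacer methacrylate, which follows its feed at 5–15 mol%. Otherwise, lower the loading or add ligand about three minutes after initiation, then assay again, as enrichment persists in part.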